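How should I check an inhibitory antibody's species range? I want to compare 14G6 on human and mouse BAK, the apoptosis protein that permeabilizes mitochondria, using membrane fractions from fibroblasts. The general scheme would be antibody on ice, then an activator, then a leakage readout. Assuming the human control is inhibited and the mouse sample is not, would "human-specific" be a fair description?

No. In these membranes, 14G6 blocks mouse BAK efficiently after pre-incubation at 30 °C but poorly after ice. Human BAK is blocked after ice, so that control cannot expose the problem.

Give mouse membranes the antibody at 30 °C before adding activator, starting with the cold recipe's 0.1 mg/mL for 30 minutes. Run an iced set alongside. For each temperature, omit antibody, activator and both in separate controls, and judge protection against the corresponding antibody-free tube. Shorten the warming if it causes leakage by itself. Then report species reactivity with the pre-incubation temperature attached.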